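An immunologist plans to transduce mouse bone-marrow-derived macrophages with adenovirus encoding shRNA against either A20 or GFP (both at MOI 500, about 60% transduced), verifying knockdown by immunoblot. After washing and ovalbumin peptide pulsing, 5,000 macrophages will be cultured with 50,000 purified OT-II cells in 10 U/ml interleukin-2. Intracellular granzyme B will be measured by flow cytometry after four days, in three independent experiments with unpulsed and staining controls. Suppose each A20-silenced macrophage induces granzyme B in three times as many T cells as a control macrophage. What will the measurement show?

My first thought is that adenovirus at MOI 500 does more than deliver a hairpin. Its capsid and DNA stimulate innate sensors, so both preparations may be activated. But the GFP-shRNA arm gets the same vector dose, and to mimic the A20 effect one stock would need substantially more particles or endotoxin than the other. That is unlikely with comparably purified stocks. Vector sensing may well supply the NF-κB signal that A20 normally restrains, but that is still a real effect of silencing in these cells.

Next I wonder whether the other additions could hide the difference. Washing should leave little free virus, and mouse T cells are poorly transduced anyway, so direct silencing in them is unlikely. Pulsed peptide bypasses antigen processing equally in both arms. Interleukin-2 promotes granzyme B as well as survival, and could compress the contrast if it made most control cells positive. At 10 U/ml in CD4 cells, I don't expect that. Granzyme B is stored in granules, so fixation and permeabilisation should reveal it without restimulation.

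What does affect the size is that only 60% of the macrophages are transduced. If those are effectively silenced, the rest behave like controls, and their contributions add, I get 0.6 × 3 + 0.4 × 1 = 2.2 times the control response. Cytokines acting on neighbouring cells, or unequal T-cell proliferation over four days, could shift that figure, but I see no reason for them to erase the difference.

I therefore expect a clearly higher frequency of granzyme B-positive OT-II cells with A20 shRNA, roughly twice the control value. For illustration, 10% in controls would become about 22%, with unpulsed cultures staying near background. The design should detect the effect, although the culture-level ratio will probably understate the threefold effect per silenced macrophage.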